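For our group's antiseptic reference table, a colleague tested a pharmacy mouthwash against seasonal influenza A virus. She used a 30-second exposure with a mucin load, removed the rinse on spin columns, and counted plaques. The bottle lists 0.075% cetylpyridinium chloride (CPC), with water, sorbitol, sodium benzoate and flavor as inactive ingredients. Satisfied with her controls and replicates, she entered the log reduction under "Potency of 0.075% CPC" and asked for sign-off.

A mouthwash's log reduction reflects all its ingredients, including any that hinder the active. Benzoate can hinder CPC enough to leave many times more virus infectious, so this entry probably understates CPC alone. Good replicates offer no protection, because the same preservative was in every tube.

I would relabel the entry with the product's name. To fill the CPC row, she should prepare 0.075% CPC by itself and test it beside the mouthwash, CPC with the product's concentration of benzoate, and ideally the base without CPC. She should hold pH, mucin and timing constant, and confirm column recovery and residual cytotoxicity for each.

She can then compare values of log10(control titer / treated titer). A loss on adding benzoate that exceeds replicate variation establishes interference. If neither solution leaves plaques, she needs a shorter exposure or a dilution. If the mixture still differs from the mouthwash, she should examine the other ingredients and the actual CPC content.

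Support for this interaction is limited, and its size with influenza has to be measured.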